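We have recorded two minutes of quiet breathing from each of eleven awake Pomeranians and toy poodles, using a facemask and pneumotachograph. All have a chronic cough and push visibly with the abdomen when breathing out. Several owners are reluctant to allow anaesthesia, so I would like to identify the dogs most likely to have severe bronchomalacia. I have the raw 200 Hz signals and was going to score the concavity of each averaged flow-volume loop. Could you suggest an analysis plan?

Make time your horizontal axis. A severely affected dog may empty most of its breath quickly, then trickle out the rest over most of expiration. That trickle moves so little air that the loop hides it and may show no concavity.

Check the zero-flow baseline and choose five to ten steady breaths per dog, ending each expiration at the next sustained inspiration. Then take each dog's median of these indices.

1. The low-flow fraction is the time from flow falling below 25% of its expiratory peak until expiration ends, divided by expiratory time, Te.
2. The area percentage is 100 × ∫V(t)dt / (tidal volume × Te), where V(t) is the volume still to be exhaled.
3. Peak expiratory flow divided by peak inspiratory flow lends support when raised.

Flag a fraction above 0.14 or an area of 31% or less, provided the tail repeats and is not a leak or resting pause. These cutoffs lack independent validation, so check them against blinded bronchoscopy where owners consent. An unflagged dog may still have collapse.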